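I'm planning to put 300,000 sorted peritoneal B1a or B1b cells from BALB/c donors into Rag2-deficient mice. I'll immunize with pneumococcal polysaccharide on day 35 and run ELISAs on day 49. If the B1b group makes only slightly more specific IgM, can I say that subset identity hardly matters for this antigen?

You would be estimating an effect from what the animals received seven weeks earlier. When one treatment group gradually comes to resemble the other, the contrast between them understates the contrast you care about.

That can happen on the B1a side of this experiment. Those recipients may accumulate B1b cells, through either CD5 downregulation or contaminant expansion, and their titers may catch up. Your slight gap could therefore be the remnant of a large one. The evidence is thin and other groups' results vary, so find out before making the claim.

On day 49, pair every serum with a counted lavage. Gate B1 cells without CD5, then use it to obtain B1a and B1b numbers for that mouse. Graph specific IgM against each, rather than normalizing to all B cells. If titers rise with B1b number within both groups, and total B1 number predicts them less well, subset identity probably does matter.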